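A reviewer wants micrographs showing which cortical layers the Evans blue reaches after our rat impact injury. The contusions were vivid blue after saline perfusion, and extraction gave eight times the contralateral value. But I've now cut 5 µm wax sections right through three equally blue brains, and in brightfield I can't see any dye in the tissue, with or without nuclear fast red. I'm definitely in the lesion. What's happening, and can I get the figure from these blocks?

Most likely, much of the dye washed out during fixation and wax processing, and what remains is too faint for brightfield. Even a vividly blue brain absorbs very little light across 5 µm.

The blocks can probably still give you a figure. First check an unstained section with a Cy5 filter set against the contralateral cortex, since fluorescence is far more sensitive. Treat any signal cautiously, as residual dye may have moved.

The more dependable route is immunostaining for rat IgG or albumin, which are fixed where they leaked. Use adjacent Nissl sections to assign layers, and quench peroxidase well if using DAB, because contusions contain blood. Present it as plasma protein extravasation, explaining that Evans blue tracks albumin but endogenous proteins reflect leakage since injury. Your extraction result still stands.

If the reviewer insists on the dye itself, use a spare or new saline-perfused, snap-frozen brain. Cut 20 µm cryosections, dry them in the dark and image without washing at about 620 nm excitation and 680 nm emission. Photograph the block face with a scale as you cut, since that shows the depth of the blue directly.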